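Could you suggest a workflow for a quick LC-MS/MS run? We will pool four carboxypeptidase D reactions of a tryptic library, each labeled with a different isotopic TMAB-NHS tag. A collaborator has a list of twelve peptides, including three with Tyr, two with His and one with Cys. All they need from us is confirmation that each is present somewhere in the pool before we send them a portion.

Run a normal identification search on all twelve. Peptides with Cys, Tyr or His cause trouble when TMAB channels are compared to measure cleavage, because their intensities vary without following enzyme dose. Your collaborator is asking only about presence. That rests on precursor mass and fragment ions, and uneven channels do not undo a sound MS/MS match.

1. Calculate the expected precursor masses of each target with each tag, counting a label at the N-terminus and on every Lys. Put the likely charge states on an inclusion list so that the instrument selects them for fragmentation.

2. Run a blank and then the pool. The blank lets you recognize carryover from earlier samples.

3. Search against the library's source proteins, common contaminants and decoys. Specify the TMAB labels, and allow nontryptic C-termini in case any target is a trimmed product.

4. Include variable Met oxidation, monoiodination (+125.897 Da) and diiodination (+251.793 Da) on Tyr and His, and cyanylation (+24.995 Da) on Cys. Such forms occur in these samples and would otherwise go unassigned.

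5. Apply your usual confidence threshold, then inspect the best spectrum for each target. Require a precursor within the instrument's mass tolerance and enough fragment ions to support the sequence. A convincing spectrum from any one channel is sufficient.

6. Make a table giving each peptide's retention time, mass error, match score and observed form. Note any target seen only with an extra modification. Describe those without a convincing match as not detected, since a missed identification does not establish absence.

You do not need channel ratios for any of this. Report every confidently identified target as present, and judge the six containing Cys, Tyr or His by the same standard as the other six.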